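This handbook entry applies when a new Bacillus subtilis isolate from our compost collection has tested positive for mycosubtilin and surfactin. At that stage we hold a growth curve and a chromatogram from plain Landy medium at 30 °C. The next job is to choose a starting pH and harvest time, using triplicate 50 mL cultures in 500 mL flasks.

1. Buffer every pH condition with 100 mM MOPS alone (20.9 g/L free acid). Do not substitute or blend in MES, despite its convenient pKa. At 100 mM it can leave you roughly a sixth of the mycosubtilin and little surfactin, making acidic conditions look falsely poor.

2. Adjust complete medium to 6.0, 6.5, 7.0 and 7.5 at 30 °C, because buffer pH depends on temperature. Filter-sterilize it.

3. Include unbuffered flasks. Normal growth with less product than this control casts suspicion on the buffer.

4. Accept some extra drift, especially from 6.0, where MOPS is weak. Holding that value requires a controlled reactor.

5. Record pH, biomass and both products every 12 hours for 72 hours, or longer if titers are rising. Surfactin can arrive after 48 hours, while mycosubtilin can peak and fall.

6. Select pH and harvest together from titer, specific productivity and product ratio, consulting the pH curves because cultures leave their starting values.

7. Compare any other buffer with MOPS at matched pH before use, since the MES evidence rests on one strain.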